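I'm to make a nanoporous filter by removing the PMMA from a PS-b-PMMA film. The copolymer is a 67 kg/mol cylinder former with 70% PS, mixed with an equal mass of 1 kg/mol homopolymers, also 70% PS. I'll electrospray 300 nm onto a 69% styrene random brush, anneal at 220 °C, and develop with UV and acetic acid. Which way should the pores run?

That brush is the standard choice for upright cylinders, but the standard was set with pure copolymer, and half of my film will be something else. A surface is only neutral toward a particular material. If a mixture sends one ingredient preferentially to the boundary, the winning arrangement may be whichever accommodates that ingredient best.

Here the candidates are the short homopolymers. Chain ends favor a hard wall, and these chains have many ends for their mass, so they probably collect at the substrate. Cylinders lying flat would let the PS matrix and its plentiful homopolymer cover the PS-rich brush, which could repay the cost of shutting out PMMA. I would then have channels running along the filter, and might blame the lack of flow on poor development.

My total PS fraction is 0.5 × 0.70 + 0.5 × 0.70 = 0.70, so I should still get cylinders. But in blends this rich in very short chains, this brush gives horizontal cylinders and mostly vertical lamellae, reversing the expectation from neat films. I therefore expect horizontal pores. Before developing anything, I'll anneal one film and image a cross section down to the substrate. If the cylinders lie flat, I'll screen other brushes using the actual blend.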